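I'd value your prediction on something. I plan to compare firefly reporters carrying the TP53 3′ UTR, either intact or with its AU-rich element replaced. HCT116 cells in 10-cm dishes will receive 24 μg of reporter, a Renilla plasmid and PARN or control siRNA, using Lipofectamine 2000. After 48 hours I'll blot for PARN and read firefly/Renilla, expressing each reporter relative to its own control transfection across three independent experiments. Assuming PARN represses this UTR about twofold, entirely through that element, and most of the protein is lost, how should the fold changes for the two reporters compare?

The siRNA can do more than remove PARN, since it may silence other transcripts or compete for Argonaute. However, general effects on expression should largely cancel against Renilla, and effects on the shared firefly or UTR sequence would appear with both reporters. To distort their comparison, an off-target effect would have to depend on the replaced element and approach the size of the PARN effect. That is possible, but there is no particular reason to expect it here.

The lipid and DNA also stress cells, and HCT116 can mount a p53 response. Still, 24 μg is a standard Lipofectamine 2000 load for a 10-cm dish, and both siRNA conditions receive it. Abundant reporter RNA could dilute the factors that bind the element, but it would have to outstrip them in the cells supplying most of the light. Nothing given shows that, and I would try less plasmid only if the response were unexpectedly weak.

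Finally, knockdown takes time, so some luciferase is made before PARN falls. Firefly protein turns over within hours, so the 48-hour reading should mostly reflect the depleted state. Residual PARN will trim the effect somewhat: in a rough model where it supplies half the transcript's decay, 80% depletion gives about a 1.7-fold rise.

I would expect the intact reporter to rise roughly 1.5- to 2-fold, while the replacement reporter stays near 1. The replacement may have higher baseline output, but normalising each reporter to its own control removes that difference.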